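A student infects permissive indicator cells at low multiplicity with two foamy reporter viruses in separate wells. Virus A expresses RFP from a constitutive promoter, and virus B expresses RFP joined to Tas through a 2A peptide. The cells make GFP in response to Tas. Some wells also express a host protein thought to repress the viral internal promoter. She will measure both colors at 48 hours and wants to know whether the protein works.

Without the host protein, what share of red cells should she expect to be green?

For A, she should plan on about a tenth, because Tas starts from a weak promoter and silent or defective genomes can still express RFP. This estimate may not transfer between systems, so she needs a pilot. For B, most will be green, because only cells making Tas become red.

How many cells should she collect?

She needs N = k/(f × p), where k is the double-positive target, f the red fraction and p the green share. For 300 events with f = 0.03 and p = 0.1, that is 100,000 cells. If repression lowers p to 0.01, she needs a million, so each condition is sized separately.

Where will repression appear?

With A, it should mainly lower the green share, since repressed infections can stay red. With B, those infections disappear from view, so the RFP titer falls while the share stays high. She must report both quantities, because high overlap with B cannot exclude inhibition.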